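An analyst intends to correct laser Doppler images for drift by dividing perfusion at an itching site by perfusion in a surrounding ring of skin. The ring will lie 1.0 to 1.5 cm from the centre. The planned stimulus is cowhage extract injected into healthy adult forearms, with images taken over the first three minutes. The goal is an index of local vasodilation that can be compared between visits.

Let C and R be central and ring perfusion, each divided by its baseline. Shared drift multiplies both by d. If the stimulus multiplies central flow by L and ring flow by F, then

C/R = dL/(dF) = L/F.

The index recovers L only when F = 1, meaning that the response must stop short of the ring.

A roughly circular response of area A has radius √(A/π). Cowhage on spicules dilates about 1 cm², giving a radius near 0.6 cm. Injected extract, probably acting through mechano-insensitive C-fibres, flares over about ten times that area, giving a radius near 1.8 cm. The ring then lies within the flare, F exceeds 1, and the index understates local vasodilation.

Injected β-alanine or BAM8-22 produces itch without widespread flare over this period. A practical choice is 50 µL of BAM8-22 at 0.04 mg/mL. Use vehicle to gauge the injection's own contribution and histamine to confirm that flare is visible.

The analyst should therefore inject BAM8-22, and calculate C/R wherever the images show the ring to be clear.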